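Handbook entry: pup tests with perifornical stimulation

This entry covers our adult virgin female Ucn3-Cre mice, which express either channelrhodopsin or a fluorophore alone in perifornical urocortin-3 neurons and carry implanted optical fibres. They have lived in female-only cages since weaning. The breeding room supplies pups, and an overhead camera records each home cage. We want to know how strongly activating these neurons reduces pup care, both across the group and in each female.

Stimulate during each female's first encounter with pups. Even one unstimulated baseline can establish parenting that stimulation no longer overrides, making susceptible females look resistant.

1. Habituate females to the room and tether without pups. Skip familiarisation and retrieval screening, because both teach parenting.
2. Run laser ON, OFF, then ON at fixed intervals, such as one day. Give controls identical order and light. Counterbalancing would give half the cohort an unstimulated first encounter.
3. Place two pups aged one to four days opposite the nest. Remove them five minutes after first snout contact to limit learning, or immediately if one is bitten.
4. Record pups retrieved, retrieval latency, time in the nest with pups and investigation bout length. Keep non-retrievers with censored latencies, since they may be the most affected.
5. Test the group-by-session interaction. Expect controls to improve and stimulated females to worsen in session three. Continue after an unremarkable first session, because the overall group effect may be absent.
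6. Calculate d = OFF − second ON for fraction retrieved and fraction of time in the nest with pups. Correct each for practice with z = (d − mean control d) / s, where s is the pooled within-group standard deviation of d. Average the two z values. Higher scores mean greater suppression.
7. Confirm that controls improve and that locomotion, expression and fibre placement do not explain the scores. Compare groups during OFF, because lingering suppression would shrink d.
8. Before treating these unvalidated scores as traits, check that they agree with latency changes and vary more among stimulated females than controls. Each rests on one noisy contrast.

Plan on roughly fifteen females per group. This design cannot separate acute from cumulative effects. Evidence for the order effect is thin and clearest for latency, so pilot both orders if you need to confirm it.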